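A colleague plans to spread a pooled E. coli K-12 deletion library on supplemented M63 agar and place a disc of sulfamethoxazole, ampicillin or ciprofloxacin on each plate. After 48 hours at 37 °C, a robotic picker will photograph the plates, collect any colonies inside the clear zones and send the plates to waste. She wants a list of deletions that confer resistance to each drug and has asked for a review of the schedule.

Sulfamethoxazole shares a pickup time with two drugs that give colonies sooner. On this agar, sulfonamide-resistant mutants emerge slowly inside the zone, so the robot could discard plates before their hits are visible. Keep 48 hours for ampicillin and ciprofloxacin. An empty sulfamethoxazole zone at that point settles nothing. A week recovers resistant deletions, although that wait comes from bench experience and has not been compared directly with shorter ones. Protect the sulfamethoxazole plates from drying, incubate parent-only plates beside them to show background growth, and book their picking run for day seven.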